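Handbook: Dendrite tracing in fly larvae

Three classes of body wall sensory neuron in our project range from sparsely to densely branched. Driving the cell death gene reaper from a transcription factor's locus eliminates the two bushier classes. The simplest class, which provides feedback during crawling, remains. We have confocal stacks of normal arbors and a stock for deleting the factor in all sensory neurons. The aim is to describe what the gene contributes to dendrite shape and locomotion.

1. Probe all three classes for the transcript in control larvae, recording each soma's mean fluorescence minus background. Include deletion larvae to reveal nonspecific signal. Everything else depends on this, because a locus too quiet to deliver lethal Reaper may still deliver useful amounts of factor.
2. Plot branch number against expression to find the expected direction. If they rise together and the simplest class has transcript, predict that it will lose branches along with its neighbors. Being simplest does not protect it. If sensitive assays show no transcript, make no such prediction.
3. Trace the same segments at the same larval stage, since position and age affect arbors.
4. Verify class markers and count neurons, so that altered cells are distinguished from missing ones.
5. Time the crawling waves and measure their variability. Larvae with poorer feedback may still cross the plate.

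This expectation rests on one mouse factor, so check its size in a trial cross. Attributing poor crawling to the simplest class requires deletion in that class alone.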